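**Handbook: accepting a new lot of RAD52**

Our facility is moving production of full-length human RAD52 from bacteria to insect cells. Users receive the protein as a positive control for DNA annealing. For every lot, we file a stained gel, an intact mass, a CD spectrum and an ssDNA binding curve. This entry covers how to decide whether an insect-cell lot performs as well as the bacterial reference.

A binding curve arises from all the assemblies in the tube. Either host can yield open and closed RAD52 rings, which our gel, mass and CD records cannot distinguish. Closed rings can bind about ten times more weakly and fail to respond to RPA, so equally pure lots may perform differently.

1. **Profile both lots on Resource S.** Use 0.2–0.6 M NaCl in 25 mM HEPES pH 7.0 with reductant. Findings vary between labs, and a lot may be entirely closed.
2. **Identify peaks by EM class averages.** Open rings elute earlier, but tags move peaks.
3. **Split mixed lots.** Hold the salt at the first peak for five column volumes, resume, and gel-filter each pool. Sizing alone is unlikely to resolve them.
4. **Assay matching forms, preferably open.** Equalize ring concentrations, counting ten subunits for open and eleven for closed. This separates composition from activity.
5. **Record composition and recheck stored pools.** Users need a matched control, especially for C-terminal deletions, which can favor closure and make the missing residues seem essential.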